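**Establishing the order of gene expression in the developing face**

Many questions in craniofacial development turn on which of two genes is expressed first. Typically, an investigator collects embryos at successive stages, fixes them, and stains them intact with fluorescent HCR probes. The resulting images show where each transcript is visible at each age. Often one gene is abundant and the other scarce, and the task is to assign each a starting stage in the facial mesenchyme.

Make these assignments on fresh-frozen sections. Fixed whole mounts can miss the earliest expression of a scarce transcript and thereby create a sequence that does not exist. A negative face remains uncertain even when more probe has been used or other organs stain well.

1. Dissect in cold, RNase-free PBS, stage by morphology, and freeze the unfixed head in OCT on dry ice.
2. Collect serial 12–20 µm sections across the region on charged slides.
3. Fix in cold 4% paraformaldehyde for about 15 minutes.
4. Give five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Start without protease.
5. Prehybridize at 37°C for 10–30 minutes, apply both probe sets at 4–16 nM, and complete the HCR.
6. Image at constant confocal settings, requiring signal above no-probe controls in consecutive sections and several embryos.

Extend the series backward until sections are negative. If the youngest sample is positive, onset lies at or before that stage. A tie leaves the order unresolved.

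Support for this practice is qualitative and comes from one gene in one region, so compare preparations in your own tissue.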